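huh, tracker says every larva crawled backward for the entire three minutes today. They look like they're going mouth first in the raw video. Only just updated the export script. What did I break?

Most likely you swapped head and tail in the export, either by reordering columns or reversing the spine points. Plot the exported head on one raw frame. If it sits opposite the dark mouth hooks, fix that mapping.

If the head is right, check the direction calculation. The body axis should be head minus tail, displacement should be the later position minus the earlier, and a positive dot product means forward. Also check that any y flip applies to both vectors and that the forward and backward labels aren't swapped.

Run an old, good recording through both script versions to confirm. If they agree, check today's head assignment in the tracker itself. Your videos are fine, so just redo the exports made since the update.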